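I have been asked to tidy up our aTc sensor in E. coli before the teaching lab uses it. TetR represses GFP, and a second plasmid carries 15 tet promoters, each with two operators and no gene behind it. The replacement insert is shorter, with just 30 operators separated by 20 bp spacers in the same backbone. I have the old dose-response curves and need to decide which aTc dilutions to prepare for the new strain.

Thirty operators either way makes it tempting to reuse the dilutions. But the old operators sit inside intact promoters, and bare ones sequester TetR more effectively. I should therefore expect a lower midpoint, more GFP without aTc and less fold induction.

Does it matter that the old promoters drive no gene? They can still initiate transcription, which may disturb repressor binding. That explanation is unproven, and spacing could contribute, so I have a direction but no conversion factor.

I will extend the dilutions well below our lowest dose and include zero aTc. I will run both arrays alongside the empty backbone, since the backbone alone can alter output. Then I will fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is aTc concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. A nearly flat curve gets no K.

If the class needs the old response, I need fewer bare operators. I will also order arrays of 5, 10 and 20, and keep the shortest that matches well enough.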